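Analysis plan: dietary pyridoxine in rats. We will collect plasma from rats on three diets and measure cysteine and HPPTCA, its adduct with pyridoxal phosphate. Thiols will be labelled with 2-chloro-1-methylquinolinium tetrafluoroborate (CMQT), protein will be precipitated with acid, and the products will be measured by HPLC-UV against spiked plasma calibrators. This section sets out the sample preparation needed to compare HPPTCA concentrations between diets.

Every sample and calibrator will stand for five hours at room temperature after receiving CMQT and acid. In human plasma, the HPPTCA peak grows for about that long and is then stable for at least 48 hours, while cysteine barely changes. Prompt injection misses much of the signal.

We will reduce 50 µL plasma for 15 minutes with 50 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine. Next comes 10 µL of 0.1 M CMQT, followed five minutes later by 10 µL of 3 M perchloric acid. Tubes will be centrifuged after the hold, and the supernatants analysed on C18 at 355 nm.

Because the timing comes from human plasma, it may not carry over exactly to rats. We will first inject portions of one HPPTCA-spiked rat sample at five hours and later, to see whether the peak is steady within normal assay variation. Once that is confirmed, all three diet groups will follow the five-hour schedule.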